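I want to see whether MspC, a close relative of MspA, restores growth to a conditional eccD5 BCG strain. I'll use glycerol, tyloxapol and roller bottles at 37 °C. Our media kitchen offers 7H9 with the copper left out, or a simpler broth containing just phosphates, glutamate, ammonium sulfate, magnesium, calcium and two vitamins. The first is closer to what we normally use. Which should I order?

Best answer: Think about what else your fix lets through. When you bypass a defect with a general-purpose pore, the cell meets more of every small solute that fits, and the original defect may leave it poorly equipped for some of them. The more complete medium can then be the worse one.

Your pore is MspC, and the solutes to consider are the trace metals. With MspA in conditional eccD5 M. tuberculosis, they cause a long lag and only partial rescue, probably because the cells cannot detoxify what enters. If your strain does likewise, you'll underrate MspC.

Order the simpler broth. The modified 7H9 still has zinc, and that alone inhibits the M. tuberculosis strain, although the iron doesn't. Don't be persuaded by wild type growing well with the porin, because it does so even when the conditional strain lags without repression.

The evidence is from one strain, so check it for your organism and porin. Alongside the unsupplemented broth, set up bottles with 1 mg/L zinc sulfate hydrate, 1 mg/L copper sulfate hydrate or 40 mg/L ferric ammonium citrate, each separately. Expect slower growth in the plain base, compare porin and empty-vector strains within each medium, and base your verdict on bottles that received neither zinc nor copper.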